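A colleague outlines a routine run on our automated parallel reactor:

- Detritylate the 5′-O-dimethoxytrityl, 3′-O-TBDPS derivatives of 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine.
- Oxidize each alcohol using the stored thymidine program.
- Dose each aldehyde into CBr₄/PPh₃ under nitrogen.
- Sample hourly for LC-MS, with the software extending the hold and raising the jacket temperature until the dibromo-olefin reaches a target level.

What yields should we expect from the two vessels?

Both of these uridines, when their bases are unprotected, give extremely low yields in this sequence, along with a highly polar compound. Automated dosing does not change that chemistry, and thymidine's success does not predict theirs. Because neither heat nor extra time converts the polar compound, the software would keep extending the run without reaching its target. The uracil probably takes part in a side reaction.

I recommend removing the feedback rule and programming the complete N3-benzoyl sequence for both vessels:

1. While the 5′-dimethoxytrityl group is still in place, treat the nucleoside with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours at room temperature. Isolate the product.
2. Remove the trityl with 3% trichloroacetic acid in dichloromethane containing triethylsilane (3.1 equivalents), allowing one hour. Isolate the alcohol.
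3. Oxidize with IBX (2.5–2.6 equivalents) in acetonitrile at 85 °C for two hours, behind a shield.
4. Cool and filter, then dry the crude aldehyde by co-evaporation with anhydrous acetonitrile. Do this offline if the reactor cannot.
5. Premix CBr₄ (2 equivalents) and PPh₃ (4 equivalents) in dry dichloromethane for 30 minutes at 0 °C.
6. Dose the aldehyde dropwise at 0 °C, then stir for two hours at room temperature.

Expect about 50–55% from each alcohol over oxidation and olefination, and about 35% from the tritylated starting material.

The benzoyl is the likely source of the improvement, though the oxidant or other conditions could contribute. Spare vessels can settle this. Run about 0.1 mmol each of the N3-H and N3-benzoyl alcohols with the same reagents, taking crude LC-MS after each step. Success with only the benzoyl compound shows that protection is the remedy, while success with both lets you drop it. Failure of both points to the oxidation, moisture, reagents or substrate.

For the preparative run, load the benzoyl sequence with fixed reaction times.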